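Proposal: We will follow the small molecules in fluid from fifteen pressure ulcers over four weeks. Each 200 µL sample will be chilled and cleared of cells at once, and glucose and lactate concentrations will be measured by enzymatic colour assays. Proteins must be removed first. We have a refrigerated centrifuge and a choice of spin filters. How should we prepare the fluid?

Review: Removing one component always raises the question of whether the target leaves with it. That happens when the target is attached to the discarded material. Wound peptides, for instance, come through ultrafilters poorly in urea alone, probably because they bind retained proteins or the membrane, and they need a surfactant or acid added first.

Your targets, though, are glucose and lactate. Both are tiny, highly water-soluble and essentially unbound to protein, so they travel with the water, and their filtrate concentrations represent the fluid.

Ordinary ultrafiltration is therefore the right choice. Spin the chilled fluid through a 10 kDa filter at the maker's recommended speed, with no denaturant or releasing agent. Dilute the filtrate into each assay's working range and read it against the usual standards.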